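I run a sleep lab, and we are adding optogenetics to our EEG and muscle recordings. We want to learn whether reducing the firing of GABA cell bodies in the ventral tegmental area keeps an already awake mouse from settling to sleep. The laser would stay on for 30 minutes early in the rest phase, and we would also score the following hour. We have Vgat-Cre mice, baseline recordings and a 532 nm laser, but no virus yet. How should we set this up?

Build the experiment around eNpHR3.0. Arch is tempting because of its large photocurrents, but in these cells eArch3.0 can start losing its effect within a minute, while eNpHR3.0 can sustain suppression for your whole half hour. With Arch, a mouse might fall asleep on schedule simply because the neurons had resumed firing.

The evidence for this preference is limited and findings vary between laboratories, so verify it before collecting sleep data.

1. Inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per site into the ventral tegmental area on both sides. Wait at least four weeks.

2. Deliver continuous 532 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Illuminate fluorophore-only controls identically. If you lower the power to reduce heating, confirm that suppression still lasts.

3. Fit pilot mice with optrodes and give one-second pulses separated by ten seconds. Keep units whose drop in firing exceeds 95% of the differences from shuffled on and off bins. This shows only that they respond.

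4. Illuminate for the entire 30 minutes. Calculate 100 × light-on firing / light-off firing in bins of seconds for the first minute and of minutes afterward, since an overall average can conceal fading. Use the EEG and muscle signals to match states, comparing quiet waking with quiet waking, for example.

5. Test each bin against 100% with Bonferroni-corrected one-sample tests. Most importantly, check that the final bins are about as suppressed as the first. A climb toward 100% means the cells are escaping inhibition.

6. Continue recording spikes after the laser turns off, because chloride loading and rebound could influence the hour you plan to score.

Once persistence is confirmed, compare sleep latency between groups. Describe the manipulation as sustained suppression, since some firing may remain, and validate again before extending the illumination.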